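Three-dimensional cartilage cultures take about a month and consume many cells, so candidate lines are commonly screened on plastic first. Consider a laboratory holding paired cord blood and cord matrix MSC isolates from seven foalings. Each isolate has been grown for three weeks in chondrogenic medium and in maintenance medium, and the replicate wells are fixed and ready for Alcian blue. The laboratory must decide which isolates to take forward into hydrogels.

Establish where the blue lies before judging how much there is. Stain at pH 1 and examine coded wells at 10× and 20×, using phase contrast to trace the cell borders and brightfield to locate the dye. Blue cell shapes separated by clear gaps indicate intracellular stain. Colour that bridges the gaps and reaches past the cells indicates matrix. A dark aggregate remains unresolved unless matrix is visible at its margin.

The distinction matters because isolates that build little cartilage can become just as blue as productive ones through intracellular staining alone. Intensity, stained area and extracted dye all reward them for it.

Sort the fields into unstained, intracellular, extracellular and mixed classes, and count only the last two as positive. An isolate passes when its induced wells repeatedly have a higher proportion of positive fields than its maintenance wells. The difference between the proportions gives a provisional rank. A cord matrix isolate that passes should not be discarded for its origin.

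Support for this screen is qualitative. Verify the hydrogels at 28 days with safranin O and type II collagen protein, and check for type I collagen and mineralisation.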